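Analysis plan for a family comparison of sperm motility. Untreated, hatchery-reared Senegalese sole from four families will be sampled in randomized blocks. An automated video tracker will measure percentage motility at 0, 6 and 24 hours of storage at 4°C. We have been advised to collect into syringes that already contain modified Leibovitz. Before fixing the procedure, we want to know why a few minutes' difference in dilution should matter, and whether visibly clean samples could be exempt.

Rationale. In cultured sole, dry collection followed by dilution minutes later lowers motility and leaves fewer samples with any motile sperm after refrigeration. The loss is in the sample, so automated tracking does not remove it. Marine fish sperm typically remain still until osmolality rises, and then swim only briefly. The likely explanation is that undiluted urine alters osmolality and pH and activates them too soon, whereas extender dilutes and buffers it. Dry handling or traces of seawater could be the cause instead. Preloading is the right choice under each explanation, so clean-looking samples will not be exempt.

Analysis. Families will be compared at each time point with block included in the model. We will report both percentage motility and the proportion of samples retaining any movement, keeping zeros in the data.

Collection. In every block, 50 µl of milt will be drawn directly into 200 µl of modified Leibovitz already in the syringe. Samples will go over ice immediately, with the first recording targeted within 30 minutes of stripping.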